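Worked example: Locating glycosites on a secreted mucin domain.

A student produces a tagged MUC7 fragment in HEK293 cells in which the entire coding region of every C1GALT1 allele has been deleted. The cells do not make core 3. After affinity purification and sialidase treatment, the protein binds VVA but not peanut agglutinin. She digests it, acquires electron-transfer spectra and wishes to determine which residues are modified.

The customary search allows only Tn, which can fall short in COSMC knockouts. Those cells lose a chaperone but keep the synthase gene, so minor core 1 may persist despite negative lectin results. Laboratories disagree on this, and such samples should be checked by including Hex1HexNAc1 (+365.1322 Da).

Here, however, the synthase gene itself is gone, leaving no enzyme to fold. The student should proceed with variable HexNAc (+203.0794 Da) on serine and threonine, localize sites from the fragments, and verify the product routinely by checking for unexplained masses.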